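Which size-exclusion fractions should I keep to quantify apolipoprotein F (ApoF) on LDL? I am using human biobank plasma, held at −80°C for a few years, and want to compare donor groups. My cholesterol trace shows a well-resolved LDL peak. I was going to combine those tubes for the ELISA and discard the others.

Keep everything from just before LDL until after albumin has eluted, and assay the tubes individually. Years in the freezer shift most of LDL's ApoF into a separate peak at around 96 kDa. Your plan would pour that away, leaving values near zero that could conceal a group difference.

Find the 96 kDa region with size standards. Use the troughs in the ApoF readings to separate it, the 470 kDa HDL-associated peak and the LDL peak. Within each, add up concentration multiplied by tube volume.

**Your estimate is the LDL amount plus the 96 kDa amount**, divided by the volume of plasma applied. Leave out the 470 kDa pool, which seems to survive storage unchanged. All three combined should fall no more than about 10% short of the ApoF you loaded.

A quick freeze-thaw test won't reveal the problem, because the shift takes months. The supporting data are sparse, so check it by running fresh plasma, which should show only the two larger peaks. Compare groups of similar storage age and describe your numbers as reconstructions.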